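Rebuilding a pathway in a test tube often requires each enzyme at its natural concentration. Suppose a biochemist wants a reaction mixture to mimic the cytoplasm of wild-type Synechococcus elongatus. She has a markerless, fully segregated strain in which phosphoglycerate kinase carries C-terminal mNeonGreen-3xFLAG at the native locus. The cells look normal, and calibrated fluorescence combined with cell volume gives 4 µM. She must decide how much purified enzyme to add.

Most people would add 4 µM, trusting the native promoter to preserve abundance. In this organism, however, expect this tag to roughly halve the protein, even a core metabolic enzyme. Better calibration cannot help, because the molecules really are fewer. Divide the measured concentration by r, the tagged-to-wild-type abundance ratio. Taking r ≈ 0.5 gives about 8 µM. This default has limited support, and some proteins may lose nothing. When accuracy matters, measure r by mass spectrometry of matched tagged and wild-type lysates, normalizing shared peptides to the bulk proteome.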